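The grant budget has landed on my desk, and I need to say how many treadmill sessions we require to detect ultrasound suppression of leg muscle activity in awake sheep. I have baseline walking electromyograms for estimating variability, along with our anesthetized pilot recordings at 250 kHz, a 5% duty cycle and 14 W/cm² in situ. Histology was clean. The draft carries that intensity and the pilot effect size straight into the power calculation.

My session count depends on a dose these sheep may not accept. Clean histology says nothing about head shaking once they are awake. I will budget an initial visit for each animal, with ten-second sonications at decreasing intensities until it shows no reaction, probably around 5 W/cm².

Suppression can still be detected there, but I should power for only a few percent, using our walking variability. That size is weakly established, so I will check it at the first animals' tolerated doses before fixing the number of sessions.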